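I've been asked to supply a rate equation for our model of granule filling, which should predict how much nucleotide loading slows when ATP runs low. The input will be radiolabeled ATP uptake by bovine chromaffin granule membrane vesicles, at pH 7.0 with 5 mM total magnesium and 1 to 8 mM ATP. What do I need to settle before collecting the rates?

Chloride comes first. Its optimum rises with ATP, so rates from one buffer would build that movement into my substrate term. I'll use about 5 mM KCl at 1 mM ATP, increasing toward 20 mM at 8 mM. A voltage term wouldn't rescue data taken above the optimum, since lost membrane potential doesn't explain the collapse there. Phosphoenolpyruvate, sulfate and phosphate inhibit uptake, so I'll regenerate with creatine phosphate and creatine kinase and balance with gluconate. I'll give the modelers each rate with its chloride concentration, and state that the equation describes uptake at matched chloride.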